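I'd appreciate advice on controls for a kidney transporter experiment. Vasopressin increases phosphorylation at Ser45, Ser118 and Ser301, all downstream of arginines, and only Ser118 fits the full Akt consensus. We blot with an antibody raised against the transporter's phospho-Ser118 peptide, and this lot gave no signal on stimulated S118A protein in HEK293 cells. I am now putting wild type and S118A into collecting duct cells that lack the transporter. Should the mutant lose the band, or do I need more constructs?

Run wild type and S118A side by side, with and without vasopressin, and expect the single substitution to remove the band. You need no more constructs for this question.

Combined mutants become necessary when a general motif antibody, such as anti-phospho-Akt-substrate, recognizes several phosphorylated basic sites on the same protein. Your antibody was raised against one site and has already been checked against its mutant under stimulation. Phosphate on Ser45 or Ser301 should therefore give no signal with it.

Probe for total transporter in the same samples, since an empty lane means little if the mutant is poorly expressed. Divide the phospho-signal by that total and compare treated with untreated cells. Include the parental cells to identify any unrelated bands in this cell type, and keep all lanes on one membrane at an unsaturated exposure.

If wild type shows an induced band and comparably expressed S118A stays at background, report that vasopressin increases Ser118 phosphorylation in these cells.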